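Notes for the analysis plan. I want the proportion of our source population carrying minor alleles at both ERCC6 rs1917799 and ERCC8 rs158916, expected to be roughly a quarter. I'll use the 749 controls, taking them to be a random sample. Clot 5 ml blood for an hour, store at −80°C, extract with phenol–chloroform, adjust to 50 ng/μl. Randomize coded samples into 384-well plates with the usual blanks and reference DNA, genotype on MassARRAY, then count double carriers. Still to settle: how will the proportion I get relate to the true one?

With a random sample, the fraction of double carriers is an unbiased estimate of the population fraction, provided the genotypes are right. I'm counting people who carry a minor allele at both sites directly, so I needn't assume that the loci are independent.

Could inconsistent MassARRAY calls move the count appreciably? The alleles are distinguished by extension products of different mass, and a working assay typically miscalls well under 1% of samples. Phenol–chloroform DNA at 50 ng/μl is ample input. Only errors between carrier and non-carrier matter here, since confusing a heterozygote with a minor homozygote changes nothing. If roughly half the people carry each allele, even 0.5% misclassification at each site would move only about four of the 749 into or out of the double-carrier group, and those movements would partly cancel. That is half a percentage point at most. A large bias would need a systematically failing assay, which nothing here suggests and which the blanks and reference DNA are there to reveal.

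Sampling variation is larger. At a true proportion of 0.25, I expect about 187 double carriers, with a standard error of √(0.25 × 0.75/749), or 1.6 percentage points.

The proportion I get should therefore be close to the true one, within about three percentage points 95% of the time. If I observe 25%, I'll report it with a 95% confidence interval of about 22–28%.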